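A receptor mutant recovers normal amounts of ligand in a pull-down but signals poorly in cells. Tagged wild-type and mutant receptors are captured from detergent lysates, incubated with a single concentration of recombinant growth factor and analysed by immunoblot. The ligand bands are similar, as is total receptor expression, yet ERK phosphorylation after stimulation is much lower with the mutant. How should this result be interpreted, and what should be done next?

The mutant appears to bind ligand once solubilised, but that does not show that it reaches the cell surface or binds with normal affinity. My first suspicion would be poor trafficking, because a lysate includes receptor held in the ER and Golgi that added growth factor never meets in a living cell.

Measure surface receptor first, using flow cytometry on unpermeabilised cells with an antibody against an extracellular epitope, or surface biotinylation with about 0.5 mg/mL sulfo-NHS-SS-biotin for 30 minutes on ice. The existing blots may offer a clue, since retained receptors often lack the slower, mature glycosylated band. Endo H sensitivity would support ER retention. If surface levels are low, compare signalling at matched surface expression by titrating down the wild-type DNA. Growth at 30°C for a day sometimes rescues folding mutants.

The next possibility is weaker affinity hidden by a saturating ligand concentration. Repeat the pull-down with threefold dilutions spanning roughly 0.1 to 100 nM, subtract a no-receptor control and normalise to captured receptor, keeping exposures in the linear range. That control should be much weaker than wild type, since ligand sticking to the beads, as FGF1 can on streptavidin agarose, makes a poor binder look normal. Run an ERK dose response too. A rightward shift with a preserved maximum suggests reduced affinity, whereas a lower plateau favours too little surface receptor or defective activation.

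If surface levels and binding curves both match, the mutation probably disrupts activation, through dimerisation, kinase activity or adaptor recruitment. Serum-starve for 4 hours or more, stimulate for 0, 2, 5, 15 and 60 minutes, and blot for phosphorylated and total receptor and ERK. Weak receptor phosphorylation points to dimerisation or kinase function, which cell-surface crosslinking and an in vitro kinase assay can separate. Normal receptor phosphorylation points to adaptor coupling. The mutation's position should guide which to test first.

Include empty-vector cells to reveal endogenous signalling, and an unrelated stimulus such as PMA to confirm that the ERK pathway works. Look closely at the unstimulated lane as well, because a constitutively active mutant can trigger feedback and look unresponsive when results are expressed as fold change.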